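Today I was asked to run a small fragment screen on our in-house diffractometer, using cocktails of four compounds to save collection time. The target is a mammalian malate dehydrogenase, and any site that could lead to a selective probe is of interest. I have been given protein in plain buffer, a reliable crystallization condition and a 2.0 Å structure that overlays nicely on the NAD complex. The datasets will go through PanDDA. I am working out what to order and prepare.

NAD goes at the top of my order. Cocktails and a home source don't change how PanDDA works, which is by spotting deviations from an average map. If the empty cofactor site leaves its loops wandering, I'll get blobs of displaced protein, with four candidate compounds tempting me to fit each one. The nice overlay could easily hide that.

I'll check local density, chain breaks and B-factors in both structures. If NAD tidies the loops, or I'm unsure, I'll co-crystallize, beginning with 5 mM in the protein stock and no substrate or inhibitor. After dilution in the drop, free NAD divided by the sum of free NAD and Kd must top 95%. I wouldn't expect a selective probe from that pocket anyway.

There isn't much evidence on how widely this helps, so I'll check it here. A mock soak will show whether the cocktails need NAD as well. Then I'll collect around 40 solvent-only crystals and several cocktails. If loop events repeat, I'll complete the model first and rethink the protein state if they survive.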